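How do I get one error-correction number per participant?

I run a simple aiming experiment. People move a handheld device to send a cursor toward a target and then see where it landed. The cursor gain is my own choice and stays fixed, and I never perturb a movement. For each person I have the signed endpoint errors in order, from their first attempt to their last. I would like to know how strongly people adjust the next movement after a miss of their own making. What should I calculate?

Best answer: Calculate a regression slope, but first find the trials on which each person had settled. Newcomers have to learn your gain, and while they do, their misses are large and fall on one side. Those points dominate a regression over the whole session and drag the rate down, so it partly measures how bad the first guess was. A constant-rate state-space model fitted to everything is driven by the same points.

Do this separately for each participant:

1. Fit an intercept-only robust regression, with bisquare weights, to the last ten signed errors. The intercept is a robust mean.
2. Save the width of its 95% confidence interval, 2·t(0.975, n−1)·SE, where n is the number of trials and SE is the standard error.
3. Add the preceding trial and refit, repeating until you reach trial 1.
4. Keep the window with the narrowest interval. Stable trials tend to tighten the interval, while learning trials widen it.
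5. In that window only, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e[t] is the error on trial t.
6. Report −b1 as the rate, with its confidence interval and the trials used.

Then plot the errors with the window marked. You will get a window even for someone who never settled, so confirm that it is flat and near zero. Be wary of very short windows, and see whether a slightly later start gives a similar rate.

The result is roughly one minus the lag-one autocorrelation, so independent noise scores about one with no correction at all. Treat it as an index, and compare it with rates from the same window shuffled. Support for the window rule is mostly from simulation, which makes these checks worth doing. If you later add catch-trial perturbations, do not use it on those blocks, because they restart learning.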